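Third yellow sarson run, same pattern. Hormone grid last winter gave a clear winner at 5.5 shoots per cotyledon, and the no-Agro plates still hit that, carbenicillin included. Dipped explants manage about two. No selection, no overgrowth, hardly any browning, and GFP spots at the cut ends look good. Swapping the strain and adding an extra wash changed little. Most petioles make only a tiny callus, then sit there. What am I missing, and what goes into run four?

My best bet is that your grid winner, chosen on uninfected tissue, supplies too little auxin after dipping. Infection itself suppresses regeneration, even without browning, and can raise the NAA optimum in Chinese cabbage, the same species.

For run four, hold cytokinin constant and test normal, double and quadruple NAA on dipped explants. At normal NAA, also compare your current inoculum with OD600 0.05 to 0.1, each with and without 5 mg/L silver nitrate after co-cultivation to counter ethylene. If silver is already included, test two days of preculture instead. Dip only the petiole tips, co-cultivate for two days and seal with micropore tape. Use about 40 explants per treatment, plus undipped and bacteria-free mock-dipped controls. If the mock also stalls, fix the dipping liquid or handling.

Score GFP-positive shoots per explant, since gentler infection may cost some delivery. If nothing helps, try half and double your cytokinin. Tenoxicam at 50 µM, in the germination medium only, may help modestly by lowering defences before infection. It is unproven in sarson, so include a solvent control.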